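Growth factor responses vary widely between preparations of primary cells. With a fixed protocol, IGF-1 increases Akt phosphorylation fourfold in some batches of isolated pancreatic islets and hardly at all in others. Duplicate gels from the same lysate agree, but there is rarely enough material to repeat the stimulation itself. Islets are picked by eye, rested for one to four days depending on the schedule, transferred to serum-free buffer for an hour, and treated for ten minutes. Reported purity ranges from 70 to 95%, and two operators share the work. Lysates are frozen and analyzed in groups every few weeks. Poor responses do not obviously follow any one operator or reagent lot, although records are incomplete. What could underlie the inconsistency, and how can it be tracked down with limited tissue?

My leading suspect is variable basal phospho-Akt, driven by the unequal rest period and carryover of serum or secreted insulin. Agreement between duplicate gels puts the problem upstream of the blot.

Start by rerunning stored lysates from good and poor responders on one gel, comparing basal and stimulated phospho-Akt/total Akt separately. A high baseline suggests inadequate quieting, whereas a low stimulated signal suggests unhealthy or resistant tissue, weak stimulation or phosphate loss. Plot both against rest time, purity and storage time.

These are the causes I would address, in order:

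- Recovery and starvation may differ. Fix the rest at about 48 hours, wash twice, and starve for two hours in 3 mM glucose with 0.1% BSA. Refresh the buffer before stimulating, keeping islet density constant.
- Islet quality and composition may vary. Large islets develop hypoxic cores, and exocrine tissue contributes its own Akt and proteases. Pick 100 to 200 µm islets, check a few with dithizone and a viability stain, and pool them before dividing.
- Stimulation or harvest may drift. Use single-use IGF-1 aliquots with carrier protein, stagger tubes for exact timing, lyse immediately with fresh phosphatase inhibitors, and store at −80°C.
- Human islets may become IGF-1 resistant after isolation and shipping, even from non-diabetic donors. Chronic mTOR/S6K1 feedback on IRS proteins acts below the receptor, so more ligand may not help. This isn't seen in every lab, so check whether poor responders have higher phospho-S6/total S6 in your stored lysates.
- Donors may really differ, which becomes credible once the other causes are controlled.

For the next three or four preparations, run vehicle, your usual IGF-1 dose and 100 nM IGF-1, in duplicate if possible. About 20 to 30 islets per tube is a reasonable starting point with a sensitive plate immunoassay. Treat a responsive cell line alongside, since failure there implicates reagents or handling. Rescue by the high dose suggests reduced sensitivity or weak ligand. If human islets fail at both doses, compare 90 minutes of IGF-1 with and without the mTOR-damping sensitizer MSDC-0160 (10 to 50 µM) in culture medium. Restored phospho-Akt with lower phospho-S6 would support feedback. When tissue allows, split one preparation between one and four days of rest, which tests timing within a donor.

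Keep a shared record of ischemia time, culture time, operator and lots, and run a common reference lysate on every assay. If variation persists, compare treatments within each preparation and set a minimum IGF-1 response for inclusion in advance.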